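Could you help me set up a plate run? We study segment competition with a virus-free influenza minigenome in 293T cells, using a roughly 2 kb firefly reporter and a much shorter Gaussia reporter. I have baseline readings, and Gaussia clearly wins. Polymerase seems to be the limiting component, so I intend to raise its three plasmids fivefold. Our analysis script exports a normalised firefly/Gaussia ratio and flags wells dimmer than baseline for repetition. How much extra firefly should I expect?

A normalised ratio describes how evenly two reporters fare, and it can improve while both produce less light. Your planned change could do exactly that. With NP fixed, additional polymerase can reduce expression, hitting the longer reporter hardest. Expect recovery to require more NP as well, even if NP has no effect by itself. A relative NP shortage is a plausible but unconfirmed explanation, and the evidence is narrow, so test this with your constructs.

First, prepare four mixes: your current one, fivefold NP, fivefold polymerase, and fivefold everything. The proportional increase is your best bet. Bring them all to the same DNA mass with empty vector.

Second, use each mix with firefly only, Gaussia only and both reporters, in replicate.

Third, have the script export raw signals and divide each by the equivalent signal from your current mix. These values measure output.

Fourth, calculate balance for each mix as R = (F together / G together) / (F alone / G alone), with F and G denoting the two luciferase readings. An R under one means that Gaussia has the advantage.

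Fifth, trace any increase in R back to its four inputs. Weaker firefly in the single-reporter wells can inflate it. Only an increase in raw firefly in the two-reporter wells counts as rescue.

Sixth, repeat this pilot and take your expected brightness from it. Even a tenfold gain in R would not imply tenfold more light.

Finally, remove the automatic flag, which could have you endlessly repeating a real effect. Assess transfection from baseline wells run alongside, consistency between replicates and, ideally, a reporter that does not need viral polymerase. Your Gaussia segment is unsuitable because it takes part in the competition. If firefly sinks close to background with polymerase alone, mark that R as unreliable.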